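Can a creature of habit pass for an explorer? Learning experiments often count any choice of the lower-valued of two options as exploration. Once rewards are swapped, that option is usually the former favourite, so people who cling to it score as adventurous. Mere persistence earns credit meant for something else.

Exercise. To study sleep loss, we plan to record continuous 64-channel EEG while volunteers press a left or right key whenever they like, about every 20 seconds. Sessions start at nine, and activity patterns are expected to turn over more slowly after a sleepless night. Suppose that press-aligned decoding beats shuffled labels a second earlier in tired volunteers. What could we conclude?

Solution. The conditions differ in how long a state lingers, and any score fed by persistence favours the more persistent group. Slow EEG corresponds to habit, and early decoding to apparent exploration. A pattern that separates left from right at the press stays separable further back if it changes slowly, so tired people could wrongly seem to decide sooner.

We could not yet conclude that they do. In models, aligning to a self-timed action yields a long rise even from signals that forecast nothing, with an onset set by their relaxation time, the time taken to forget a state. Shuffling cannot reveal this, since the selected epochs really differ.

Cut past-only windows at regular times throughout the waits, and test prediction of the next choice on held-out blocks. Then simulate each condition's measured dynamics, releasing presses from side-associated states through an independent random gate, and see whether that alone reproduces the extra second.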